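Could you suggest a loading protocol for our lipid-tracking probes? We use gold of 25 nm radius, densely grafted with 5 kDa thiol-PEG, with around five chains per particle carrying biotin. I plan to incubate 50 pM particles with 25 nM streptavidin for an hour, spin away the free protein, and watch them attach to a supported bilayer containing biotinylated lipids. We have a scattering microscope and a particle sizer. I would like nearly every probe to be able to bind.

Change the coating first: keep biotin on 5 kDa PEG and backfill with 3 kDa. Your present chains surround the biotin at its own height and shield it, which can bring k down to about 10²–10³ M⁻¹s⁻¹. Using occupancy f = 1 − exp(−kCt) with your concentration and time, expect roughly two thirds or more of the probes to be empty, despite your hundredfold excess. If you cannot recoat, start at micromolar streptavidin.

1. Pipette the gold slowly into stirred protein at 25, 250 and 2,500 nM, and leave it for an hour.
2. Wash and adjust all samples to one particle concentration.
3. Count initial attachments per minute on your bilayer, subtracting those on a blocked bilayer. Reduce its biotin content if rates approach the transport limit.
4. Confirm that the recoated particles reach a plateau, and use it as your reference.
5. Estimate m = N × (rate/reference rate), taking N as at most five. Choose conditions that make the empty fraction, exp(−m), small.

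Your sizer cannot establish this. The estimates rest on few coatings and assume proportional capture, so also look for probes that visit the bilayer without attaching.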